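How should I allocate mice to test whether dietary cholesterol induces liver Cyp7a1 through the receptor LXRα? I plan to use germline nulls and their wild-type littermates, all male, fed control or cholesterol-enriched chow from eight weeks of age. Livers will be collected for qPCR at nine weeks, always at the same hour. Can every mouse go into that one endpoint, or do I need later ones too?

Best answer: Genetic background is the usual objection, but your littermate controls cover it.

A subtler question, whenever you remove a regulator and measure its output, is whether that output predates the removal. A receptor deleted after the diet has switched on its target can leave weeks of residual expression, making the receptor seem dispensable. That requires a period when the receptor was present and working. Your nulls have lacked it since conception, so none of their Cyp7a1 can be left over from its activity.

Use the single endpoint and rear the mice normally. Spread each litter across the diets, size the four groups from the expected variation between mice, and test the genotype-by-diet interaction on ΔCt values.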